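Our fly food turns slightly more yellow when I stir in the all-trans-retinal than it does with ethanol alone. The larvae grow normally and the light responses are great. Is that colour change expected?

Yes, that's expected. All-trans-retinal is yellow to orange, so it tints the food at the usual working concentrations of about 0.1 to 1 mM, whereas ethanol adds no colour. With normal growth and strong light responses, there's no reason to change your recipe.

The tint is a handy check on mixing, since streaks or darker patches mean it needs more stirring. It won't tell you how fresh the retinal is, though, because degraded retinal can still look yellow. Your larvae's light response is the better guide.

To keep batches consistent, add the retinal once the food has cooled to just above setting, keep the vials wrapped in foil in the fridge, and use them within a week or two. The stock keeps best in small, dark aliquots at −20 °C.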